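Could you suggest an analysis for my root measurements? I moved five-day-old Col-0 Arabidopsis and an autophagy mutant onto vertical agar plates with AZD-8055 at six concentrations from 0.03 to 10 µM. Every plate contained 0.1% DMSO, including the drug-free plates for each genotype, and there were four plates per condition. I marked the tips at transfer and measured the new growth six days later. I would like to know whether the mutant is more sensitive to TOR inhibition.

Your six-day measurements will do the job. Totals become misleading when a drug stops acting partway through, as rapamycin at about 10 µM can on agar, possibly by precipitating. That situation calls for daily tip marks. You used AZD-8055, which keeps inhibiting root growth, so go ahead with an ordinary dose-response analysis.

1. Average the new growth for each genotype on each plate, and treat plates as your replicates.
2. Divide those averages by the mean growth of the same genotype on DMSO alone. This keeps a naturally short root from looking sensitive.
3. Fit relative growth against log concentration for each genotype, and find the concentration that halves growth. Expect roughly 0.6 µM for wild type, although your conditions may shift it.
4. Report the mutant's value divided by the wild type's, with a confidence interval that includes variation among both treated and control plates.

An interval lying wholly below 1 supports greater sensitivity in the mutant. With consistent replicates, a series like yours can resolve a difference of about twofold.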